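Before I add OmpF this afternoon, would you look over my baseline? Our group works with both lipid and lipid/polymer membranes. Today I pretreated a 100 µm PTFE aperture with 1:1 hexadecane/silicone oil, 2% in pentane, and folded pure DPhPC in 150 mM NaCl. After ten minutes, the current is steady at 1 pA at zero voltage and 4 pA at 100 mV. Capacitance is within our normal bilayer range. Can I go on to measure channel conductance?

Baseline current comes from a small instrumental offset plus ions passing through the membrane or its oil-supported edge. Subtracting the reading at zero voltage removes the offset and leaves the leak.

The choice of oil becomes a concern when DPhPC is blended with polybutadiene-b-poly(ethylene oxide). Limited, qualitative evidence indicates that those hybrids leak with hexadecane/silicone oil and seal with hexadecane alone. Today's membrane is pure DPhPC, which works with either, so you have no reason to replace the film or alter the pretreatment.

Your leak conductance is G = [I(V) − I(0)]/V = (4 − 1) pA/100 mV = 0.03 nS. That is comfortably below the customary 0.1 nS guide, and the normal capacitance argues against an oil plug.

Go ahead and save a stretch of baseline, then add a small amount of OmpF. Watch for discrete insertions and divide each current step by the applied voltage. Collect events from several independent membranes, giving each the same baseline and capacitance checks.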